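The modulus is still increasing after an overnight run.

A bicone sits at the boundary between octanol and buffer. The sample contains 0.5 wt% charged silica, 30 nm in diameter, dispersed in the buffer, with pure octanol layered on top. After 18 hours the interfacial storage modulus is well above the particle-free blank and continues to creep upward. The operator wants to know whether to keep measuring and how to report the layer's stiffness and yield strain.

A prolonged rise can be misleading when dense particles start in an upper oil that absorbs water. The water can destabilize them, and their aggregates land on the interface and add to the torque without adsorbing. Here the silica is in the lower phase, so anything that sinks moves away from the measuring plane. That artifact is not expected, and settling tests at different oil water contents are unnecessary. Treat the rise as ordinary formation and aging of an interfacial layer.

1. Confirm that the temperature has stayed steady and the bicone edge is still at the interface. Keep the cell covered so that the liquid levels remain stable.

2. Check that the torque is comfortably above the instrument's lower limit. Apply the usual correction for drag from both bulk liquids, using the dispersion's viscosity for the lower phase.

3. Continue the time sweep at fixed frequency and small strain. Choose a plateau criterion, such as a change of less than a few percent over several hours, and apply it to every sample. If time runs out first, quote the modulus with its age and say that it was still increasing.

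4. Run a frequency sweep within the linear range once the change during one sweep is negligible. Discard high-frequency points dominated by instrument inertia.

5. Run the amplitude sweep last, since it damages the layer. Increase the strain logarithmically and state your definition of yield, such as the strain at which the storage modulus falls 10% below its low-strain value. Confirm that the strain used during aging lay within the linear range.

6. Repeat with freshly prepared interfaces to establish the scatter.

Report the storage modulus, loss modulus and yield strain as properties of the interfacial layer. Include the blank, aging time, frequency, temperature, pH and salt concentration so that others can reproduce the conditions.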